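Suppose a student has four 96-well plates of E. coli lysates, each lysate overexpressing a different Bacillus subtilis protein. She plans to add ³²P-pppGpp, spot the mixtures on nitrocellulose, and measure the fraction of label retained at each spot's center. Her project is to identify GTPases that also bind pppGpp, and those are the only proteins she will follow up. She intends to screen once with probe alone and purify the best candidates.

**Question 1. When can a single screen with probe alone miss something that a pass with competitor would find?**

This can happen when the goal is to discover proteins that bind pppGpp in preference to GTP. Such a protein can sit just under the cutoff in a lysate screen yet be among the strongest hits when 100 µM unlabeled GTP is present. That gain is known for one target, PurR. GTP may reduce the background from proteins that bind both nucleotides, although variation between runs could also explain it. A search for selective binders therefore calls for screening the whole library both ways.

**Question 2. Does this student need that extra pass?**

She does not, because she wants only GTPases. Every protein she is looking for binds GTP, so a large excess of it can displace the probe and hide her targets. The selective binders that an extra pass might uncover are outside her project. Her plan to leave out competitor is right.

**Question 3. How should she carry out and score the screen?**

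She should mix each lysate with about 0.2 nM ³²P-pppGpp, adding no unlabeled GTP. She then spots the mixtures on dry nitrocellulose, lets them dry, images the membranes, and determines each well's fraction bound.

For each plate, she calculates the mean and standard deviation of those values. A well's Z-score is its fraction bound minus the plate mean, divided by the plate standard deviation. A cutoff of 2.5 is workable.

Next, she identifies the proteins in wells above the cutoff and picks out the known or predicted GTPases. She purifies these and measures binding curves, since a signal in a lysate does not establish direct binding. If she wants to see how readily GTP displaces the probe, she can run competition on those proteins alone. She should go ahead with one library pass without competitor.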